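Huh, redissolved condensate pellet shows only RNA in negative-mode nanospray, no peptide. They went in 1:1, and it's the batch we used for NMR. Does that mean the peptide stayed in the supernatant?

No, the peptide could well be in the pellet, since either component can mask the other in nanospray. Peptides that condense with RNA are usually basic, so spray the same solution in positive mode first, and check your existing spectrum for RNA carrying bound peptide.

Is the NMR batch still in D₂O? That can erase a peptide's negative-mode signal while sparing RNA, probably by spreading it over many sodium adducts. If so, redissolve in ammonium acetate made with H₂O and see whether the peptide returns. Around 200 to 500 mM also helps break up remaining droplets.

To find where the peptide went, compare equivalent fractions of pellet and supernatant by HPLC or a Tricine gel against a peptide standard. A 1:1 input needn't give a 1:1 pellet, and peak heights won't tell you the ratio.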